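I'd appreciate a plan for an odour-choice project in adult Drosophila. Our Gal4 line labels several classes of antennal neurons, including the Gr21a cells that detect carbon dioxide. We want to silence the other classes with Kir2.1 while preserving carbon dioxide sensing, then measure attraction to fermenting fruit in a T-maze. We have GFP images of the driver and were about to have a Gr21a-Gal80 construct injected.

Include Gr63a-Gal80 as a second candidate. The same neurons express both receptors, and the gene you name them after need not provide the better promoter. What counts is whether Gal80 is sufficient for your Gal4 in each cell. CCAP neurons in abdominal neuromeres 1–4 illustrate this, since Gal80 made from their bursicon genes suppresses MIP-Gal4 better than CCAP-Gal80 does. Which of your constructs will work better has to be checked.

1. Put each insertion together with your broad driver and UAS-mCD8-GFP. A test against Gr21a-Gal4 cannot substitute for this.
2. Image antennae at the age you will assay, identifying the carbon dioxide neurons with a Gal4-independent label.
3. Keep the insertion that removes GFP throughout that population and preserves it in the other classes. If neither suffices, try both together and image again.
4. Run the maze with each Gal80, with no Gal80 and with parental controls. Consult the images when lines disagree, since either leakage or coverage could be responsible.

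Do not treat continued carbon dioxide avoidance as proof of complete protection. Partly silenced neurons may still drive it while altering the response to fruit.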